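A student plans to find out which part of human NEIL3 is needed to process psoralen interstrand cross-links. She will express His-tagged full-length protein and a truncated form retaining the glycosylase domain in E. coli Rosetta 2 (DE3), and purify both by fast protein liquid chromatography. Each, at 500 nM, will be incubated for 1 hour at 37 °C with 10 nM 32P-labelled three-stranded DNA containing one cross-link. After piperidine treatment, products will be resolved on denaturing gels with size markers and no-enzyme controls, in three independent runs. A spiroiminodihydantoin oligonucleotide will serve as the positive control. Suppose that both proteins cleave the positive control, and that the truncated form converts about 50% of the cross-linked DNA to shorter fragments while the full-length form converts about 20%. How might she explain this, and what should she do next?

If this conclusion proved wrong despite good controls, where would I look? I'd first consider co-purified E. coli Nei or Fpg, which also cleave spiroiminodihydantoin and would be absent from no-enzyme tubes. Cleaving 5 nM of substrate would probably take around nanomolar contaminant, or a few tenths of a percent of the preparation. These scarce, untagged enzymes would have to survive purification and act efficiently on a bulky cross-link. That is possible, but NEIL3 is the much likelier source.

I take unequal active fractions more seriously. Full-length NEIL3 is harder to produce intact and folded, and its catalytic N-terminus needs correct processing. A 2.5-fold gap could easily arise that way while both proteins still cleave an easy positive control.

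I'd conclude that the glycosylase domain is sufficient to process this substrate, and that the C-terminal region is dispensable in vitro. Its zinc fingers might restrain cleavage by binding DNA competitively, but one endpoint cannot distinguish that from less active protein. Next, she should measure active fractions by borohydride trapping and compare single-turnover time courses on both substrates at matched active concentrations. A persistent cross-link deficit would support restraint by the C-terminus, and an identically purified catalytic mutant would confirm that the cleavage belongs to NEIL3.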